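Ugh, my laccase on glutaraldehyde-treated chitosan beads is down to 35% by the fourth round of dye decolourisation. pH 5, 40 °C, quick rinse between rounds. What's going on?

My best bet is that dye and oxidation products are fouling the beads. Chitosan also adsorbs many dyes, so round one probably overstated your activity. Compare fresh and used beads on ABTS, and run enzyme-free beads through the dye.

1. If ABTS activity holds up or returns after washing, it's saturation or fouling. Wash for 15 minutes each in buffer with 0.5 M salt, 10% ethanol, then plain buffer.
2. If filtered reaction liquid oxidises ABTS, enzyme is escaping, since chitosan swells and imine links can hydrolyse at pH 5. Crosslink the loaded beads with 0.1% glutaraldehyde for 30 minutes.
3. If neither applies, the laccase is being inactivated. Try 30 °C and shorter rounds, and reduce any mediator, especially HBT.

If staining persists, switch to an epoxy methacrylate support.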